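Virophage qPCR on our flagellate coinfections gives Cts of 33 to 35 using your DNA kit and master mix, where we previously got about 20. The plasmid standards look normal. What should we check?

A shift of 13 to 15 cycles means roughly 10,000-fold less amplifiable target. Normal standards largely clear the master mix, primers and instrument, so my first suspect is that the virophage did not replicate, followed by extraction loss and then inhibition.

One plate should separate these. Run an old positive DNA, fresh extracts of your virophage stock and a known positive sample, an extraction blank and no-template controls. Include a problem extract neat, diluted 1:10 and spiked with plasmid. If the blanks also reach 33 to 35, your signal may be background.

If the known positive extracts well, compare time zero with later samples. A flat signal suggests leftover inoculum. Virophages need a replicating giant virus, so check that its DNA rises and that it lyses the host, then repeat with earlier aliquots of both viruses. If your virophage is mavirus-like, include a recent, never-frozen stock, since freezing may destroy infectivity while leaving the DNA detectable.

If the known positive extracts poorly, check that ethanol was added to the wash buffers, use fresh proteinase K and try another kit lot. Confirm that you are sampling the same fraction too, since free virophage stays in the supernatant after low-speed spins.

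If dilution lowers the Ct or the spike is delayed, suspect salt or ethanol carryover and add a wash and a dry spin.

Should the known positive still fail, send technical support the lot numbers and amplification curves.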